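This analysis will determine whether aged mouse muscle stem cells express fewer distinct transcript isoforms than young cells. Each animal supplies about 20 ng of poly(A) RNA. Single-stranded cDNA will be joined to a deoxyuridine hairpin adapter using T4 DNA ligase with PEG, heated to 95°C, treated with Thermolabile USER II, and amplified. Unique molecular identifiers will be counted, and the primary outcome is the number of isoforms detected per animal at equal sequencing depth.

Most people would digest within the ligation tube to conserve material. There, only around 10% of ligation products are cleaved, however well free adapter cuts, so rare isoforms would drop out and additional PCR would be unlikely to rescue them. We will therefore use a stem-positioned deoxyuridine, which outperforms a loop position, and column-purify every ligation first, accepting a loss near 10%. Each 16 µL eluate will receive 2 µL 10× CutSmart and 2 U USER II in 2 µL for 15 minutes at 37°C, followed by another cleanup. Because trace-input recovery is uncertain, we will measure it with a product-sized oligonucleotide before interpreting missing isoforms.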